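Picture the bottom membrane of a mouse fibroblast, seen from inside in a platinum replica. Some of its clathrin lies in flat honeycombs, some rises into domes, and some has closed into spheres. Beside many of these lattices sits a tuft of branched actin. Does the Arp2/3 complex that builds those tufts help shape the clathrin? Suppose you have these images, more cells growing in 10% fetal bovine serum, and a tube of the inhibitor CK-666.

Your most important decision is the medium. Pipette CK-666 into anything from 2% to 10% serum and lots of branched actin survives, so you underestimate its role. At 0.1%, only occasional small networks remain. We don't know whether serum inactivates the drug or stimulates Arp2/3, and the evidence is qualitative, so you will check your own cells.

Begin with about 18 hours in DMEM with 0.1% serum. Change to L-15, again with 0.1%, and add 4 µL of 100 mM drug per 2 mL, giving 200 µM. Incubate for 4 hours at 37°C without added CO₂. Those times work, but they aren't proven minimums.

You need two controls. One stays in 10% serum. The other follows the whole starvation schedule with 0.2% DMSO, and that is your baseline, because starvation modestly increases the size and number of flat lattices.

Now move fast, since half a minute in warm, drug-free medium with serum brings branches back. Plunge each coverslip into ice-cold 100 mM PIPES-KOH at pH 6.9, containing 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second to unroof, then fix directly in 2% glutaraldehyde.

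What do you count first in the replicas? Count the proportion of lattices touching branched actin, group by group. The cell edge cannot tell you this. Controls should still have tufts, and most treated lattices should not. Unbranched filaments will stay. If tufts are everywhere, you cannot trust a negative answer.

Then classify and measure the lattices. Expect more and bigger flat ones, with fewer domes and spheres, and confirm the enlargement by fluorescence in intact cells. Test recovery by returning drug and vehicle groups alike to warm L-15 with 10% serum, unroofing at 30-second intervals.

Finally, watch for rods in the cells, which may indicate stress. If cells detach, leave out the overnight starvation and try 100 µM for 4 hours in 0.1% serum. If low serum is intolerable, keep them fed and call the inhibition partial.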